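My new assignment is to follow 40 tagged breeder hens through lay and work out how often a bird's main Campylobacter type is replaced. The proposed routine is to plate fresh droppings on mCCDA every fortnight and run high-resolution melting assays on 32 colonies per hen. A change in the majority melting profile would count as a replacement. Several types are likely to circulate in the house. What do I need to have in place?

The melting instrument will see only what I pick, so my first concern is whether the picks describe the hen. In mixed breeder faeces they often do not. Abundant types get missed, and dozens of colonies from a mixed gut sample can all be a type that makes up just a fifth of direct reads. Agar may favour some types over others. The plate does carry types that the picks leave behind, so simple failure to grow is not the main trouble.

For a time series this matters a great deal. A hen could give me all A at one visit and all B at the next while carrying both throughout. I would score a replacement without having established dominance on either date.

I therefore need to divide every dropping. One part gets bead-beaten, with the DNA diluted 1:10 to limit inhibition. I will amplify the porA short variable region in three replicate high-fidelity reactions and sequence it deeply. That is my measure of composition.

The other part goes on mCCDA. Once I have taken the colonies I want, I will sweep up all the growth and sequence it the same way. This shows what grows and should track the direct reads better than picks do. Its proportions are sometimes far off, though, so I will not use it to rank types in the hen.

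Before comparing dates, I will remove chimeras, sequences interrupted by stop codons and variants with at most ten reads in total, then subsample everything to one depth.

Could the cheaper melting routine still serve? I can try it on about five samples, sequencing porA from the picks to link profiles to alleles. A type at frequency p should escape 32 random picks with probability (1 − p)^32, a little under 0.1% at a frequency of 20%. Misses beyond that expectation would rule the routine out for composition. Any visit with nothing but matching colonies gets logged as one profile detected among 32.

I will define replacement from the direct reads and arrange to freeze faeces from the first visit onwards.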